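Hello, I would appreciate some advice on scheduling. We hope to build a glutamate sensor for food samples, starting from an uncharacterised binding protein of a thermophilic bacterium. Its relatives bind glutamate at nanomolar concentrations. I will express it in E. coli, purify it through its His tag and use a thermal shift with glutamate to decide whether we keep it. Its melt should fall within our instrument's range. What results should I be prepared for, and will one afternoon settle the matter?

Most people would melt the freshly purified protein with and without glutamate, then discard it if the curves overlap. That is a reasonable first measurement, but overlapping curves would not justify discarding it. High-affinity binders of common metabolites can show nothing at that stage and still shift by some 10 °C following exhaustive dialysis. The scant evidence comes mostly from a Pseudomonas arginine-binding protein expressed in E. coli, so yours may or may not behave likewise.

Plan for two outcomes. If glutamate adds more than about 2 °C, confirm binding by isothermal titration calorimetry. If it does not, dialyse through four consecutive changes of buffer with vigorous stirring, then repeat the melts with glutamate and related compounds.

Bound metabolite from the host might explain a hidden response, and so might a purification contaminant. Although millimolar glutamate ought to stabilise even occupied protein, the dialysis is worthwhile because it addresses both possibilities. It may still leave you with no shift.

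Reserve several extra days and some spare protein, and reject the candidate only after that retest.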